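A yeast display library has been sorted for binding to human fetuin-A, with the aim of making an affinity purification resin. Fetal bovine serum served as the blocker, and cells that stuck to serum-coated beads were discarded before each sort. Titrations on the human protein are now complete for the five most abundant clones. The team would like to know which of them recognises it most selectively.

These clones appear in the data because they escaped serum-coated beads and then bound the target. Serum contains bovine fetuin-A, but a homologue may be masked or differently presented during depletion. Escape therefore does not prove an inability to bind it, and target curves alone cannot rank selectivity.

Make purified bovine fetuin-A the first control, especially if serum-only background is high. Titrate both proteins with identical orientation and fitting, and calculate Kd(bovine)/Kd(human). A value near one means no discrimination, while larger values favour the target. The frequency of such survivors is unknown, so check every clone.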